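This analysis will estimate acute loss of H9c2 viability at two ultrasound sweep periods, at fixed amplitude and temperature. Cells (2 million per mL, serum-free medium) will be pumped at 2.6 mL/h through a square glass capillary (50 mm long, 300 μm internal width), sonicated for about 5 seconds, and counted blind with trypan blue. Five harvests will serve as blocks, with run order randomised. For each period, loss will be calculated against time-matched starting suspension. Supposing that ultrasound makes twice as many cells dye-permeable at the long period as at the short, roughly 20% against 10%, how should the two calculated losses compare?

My reference is the starting suspension, so any damage from the passage itself will be counted along with damage from ultrasound. That could compress the ratio. If pumping killed an extra 10% in both conditions, I would see about 28% against 19%, closer to 1.5-fold than twofold.

Is that much damage plausible? A flow of 2.6 mL/h is about 0.72 μL/s, which through a 0.09 mm² section gives a mean speed of 8 mm/s. I estimate a wall shear rate of roughly 200 per second and a stress of about 0.2 Pa, lasting around six seconds. That is below what ordinary pipetting imposes and orders of magnitude below the stresses that promptly tear mammalian cell membranes. The flow is laminar, and the channel is some fifteen to twenty cell diameters wide, so nothing is being squeezed. I would expect a negligible contribution, and even two percentage points would only bring the ratio down to about 1.8.

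I also wonder about cells deteriorating or settling while they wait in serum-free medium. The time-matched reference accounts for deterioration, and randomised order keeps drift from favouring either period. Settling can change how many cells arrive, but it should have little effect on the stained fraction among those counted. It would have to sort live from damaged cells strongly, and differently between periods, to erase a twofold difference, and I see no reason to expect that.

I therefore expect calculated losses of about 20% at the long period and 10% at the short, a ratio close to two. If the starting suspension is 95% viable, the treated samples should read about 76% and 85.5%. Those are drops of 19 and 9.5 percentage points, or 20% and 10% relative to starting viability, so the ratio is the same either way. The comparison stands as a measure of acute loss of membrane integrity.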